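Finding out how many quantities a brain area encodes is one use of clustering its neurons' responses. Yet the best-scoring match tends to name too few, probably partly because related quantities blur into one cluster. I mention this because anything left unresolved is liable to be counted once, whatever it contains.

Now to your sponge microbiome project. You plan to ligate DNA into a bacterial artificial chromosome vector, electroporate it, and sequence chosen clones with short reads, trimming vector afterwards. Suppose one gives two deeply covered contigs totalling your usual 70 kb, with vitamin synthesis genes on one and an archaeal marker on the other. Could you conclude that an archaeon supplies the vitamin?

Your clone is the cluster in this comparison, and its inserts are the things being counted. Should there be two, you might credit an archaeon with a bacterium's pathway. The link is one of logic, and your check must be a molecular one.

In fosmids, two contigs can be separate inserts lying between two full vector copies, hidden by assembly and trimming despite a normal combined length. I can only suspect this in your vector, but you also ligate, and electroporation imposes no phage packaging limit. Please restreak and obtain long reads crossing each backbone into unique sequence on both sides. An enzyme cutting only once per backbone should then give two fragments from a double construct. Name the vitamin's supplier from that marker only if the contigs join without intervening vector.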